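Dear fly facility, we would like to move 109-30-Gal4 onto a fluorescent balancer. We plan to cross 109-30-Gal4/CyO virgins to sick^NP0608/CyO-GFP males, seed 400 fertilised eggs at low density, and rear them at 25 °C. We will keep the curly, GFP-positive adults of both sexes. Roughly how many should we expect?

Your forecast depends on a driver behaving normally opposite a mutant chromosome. Tool stocks can harbour lesions of their own, which remove a class of offspring when the other parent supplies no working copy. That does happen in this cross. 109-30-Gal4 is inserted in *sickie* and fails to complement sick^NP0608, so straight-winged adults will be near zero instead of one third.

However, a fly has to inherit both insertions to be affected. Those you want receive CyO-GFP from their father in place of sick^NP0608, and because you are counting from eggs, the deaths of their siblings cannot lower their number.

One quarter of the eggs will be 109-30-Gal4/CyO-GFP. The other fluorescent class has two CyO balancers and dies. Expect about 100 adults, less your normal rearing losses, and set up the cross as written.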